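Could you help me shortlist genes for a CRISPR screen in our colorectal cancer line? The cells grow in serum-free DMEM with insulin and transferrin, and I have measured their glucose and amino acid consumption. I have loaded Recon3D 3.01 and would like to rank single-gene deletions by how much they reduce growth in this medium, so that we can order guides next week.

Most people would close sinks and start deleting genes, but even the intact model then cannot grow. Its phospholipids need generic acyl groups that it cannot synthesise. Reopening the default triglyceride sink hides this and supplies fictitious fat, distorting your ranking.

Keep sinks and demands closed, allowing only medium and oxygen uptake. Add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, assuming equal shares, plus Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Before deleting anything, confirm that every donor is producible (humans cannot make linoleate), growth returns, and no ATP or carbon appears without uptake.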